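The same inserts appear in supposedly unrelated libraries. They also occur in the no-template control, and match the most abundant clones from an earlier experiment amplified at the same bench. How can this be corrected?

This is almost certainly amplicon carryover from the earlier experiment, and the reliable correction is to remake the affected libraries from clean starting material. Index hopping would not explain it unless the old library shared the sequencing run.

First, find where it got in. Run no-template controls with the old reagents and with fresh ones, each set up both at that bench and in a clean area, and include an extraction blank. Product that follows the reagents implicates a stock, while product that follows the location implicates pipettes or surfaces. Also test your source DNA with primers specific to one or two offending inserts. If it is positive, extract again from frozen cells. If the clones are in the cells or plasmid library themselves, return to an earlier stock or rebuild.

Discard opened water, polymerase mix and working primers, including index primers, and make single-use aliquots. Clean surfaces and racks with fresh 10% bleach for ten minutes, then rinse with water. Ethanol does not destroy DNA, and UV works poorly on short amplicons. Set up PCR in a separate space with dedicated pipettes, filter tips and a lab coat, and never open amplified products there, including first-round products for indexing.

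For future libraries, use unique dual indexes and sequence the blanks even when they show no band. Using dUTP and UNG with a uracil-tolerant polymerase prevents future carryover, but will not remove the existing product. If contamination persists, move a primer to a vector site outside the old amplicon so that it cannot amplify.

If you cannot remake the libraries, remove all inserts matching the earlier experiment from every sample, allowing for sequencing errors, then renormalise and report the exclusion. Unrelated random libraries should share essentially no inserts, so this is defensible when contaminants are a small share of reads. Do not subtract the control's counts, because contaminants amplify disproportionately without competing template. Repeat any sample that they dominate.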